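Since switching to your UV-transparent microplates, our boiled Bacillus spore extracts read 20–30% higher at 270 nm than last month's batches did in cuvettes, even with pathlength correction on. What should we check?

The likeliest cause is plate background, since even UV-transparent plastic absorbs a little at 270 nm and pathlength correction magnifies anything left unsubtracted. Because the batches also differ, first read one extract, a DPA standard and buffer in both the plate and a quartz cuvette. If the formats agree after blanking, the difference lies in the extracts, so check spore density and washing. In that case, also subtract the supernatant of an unboiled aliquot of each batch, since a buffer blank misses any nucleotides and proteins absorbing at 270 nm.

If the formats disagree, work through these:

1. Check the blank. Use the same buffer and volume on the same plate, subtracted before correction. A constant offset across dilutions points here.

2. Check the correction, especially if the error is a constant percentage. In a standard flat-bottomed 96-well plate, 200 µl gives roughly 0.55 to 0.6 cm. Confirm the plate and volume settings, and use the water-peak measurement near 975 nm if available, since it accounts for the meniscus.

3. Look for scatter by reading at 340 nm, where DPA doesn't absorb. Debris settles into a plate reader's light path, so respin at 13,000 g for 10 minutes and remove any bubbles.

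Running DPA standards on every plate at the sample volume lets you calculate concentrations without pathlength correction. If buffer-only wells remain high or uneven, send us the lot number, reader model and raw readings so we can look into the plates.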